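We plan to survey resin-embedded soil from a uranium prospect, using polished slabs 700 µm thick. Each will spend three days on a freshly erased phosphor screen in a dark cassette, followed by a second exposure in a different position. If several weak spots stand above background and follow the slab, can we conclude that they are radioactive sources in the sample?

You are identifying things by the marks they leave, so it's fair to ask whether something else could leave the same mark and pad the count. Biofilm software, for instance, can score mere clumps of bacteria as biofilm because both look dark.

Thick slabs do have such a mimic in gas detectors. Above about 100 µm, air pockets can give weak spots that follow the sample and defy reliable sorting by spectrum. Users there have to check counts against time, since particles are steady, pockets rise and plateau, and dust fades.

That artifact, though, probably comes from discharge under the detector's high voltage. A phosphor screen stores energy passively, with no field applied to your slab, and your second exposure already excludes screen blemishes. So yes, report those spots as radioactive sources.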